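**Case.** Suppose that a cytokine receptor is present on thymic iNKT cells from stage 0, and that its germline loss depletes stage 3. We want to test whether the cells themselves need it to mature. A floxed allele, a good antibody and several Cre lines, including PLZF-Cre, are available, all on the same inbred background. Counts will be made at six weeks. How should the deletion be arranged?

**Working.** Strain differences in iNKT abundance are the usual worry, but the shared background disposes of them. The harder matter is that we must alter cells while they are passing through a brief developmental window. A genetic switch takes time to have its effect, and cells that it hasn't yet affected shrink the contrast between groups. In newly injured mouse hearts, a promoter-driven reporter misses most activated fibroblasts, probably through delay, although it marks them well later.

Here the delay would lie between Cre expression and the disappearance of receptor. Cells that matured during that interval would make a needed receptor seem dispensable.

Il2rb provides the precedent. Its germline loss severely depletes iNKT cells, whereas deletion by PLZF-Cre leaves numbers, stages and subsets normal, probably because excision is late and incomplete and protein remains. Another allele may behave differently, so choose the driver from a pilot instead of from its promoter's timing. Measure excision at stages 0, 1, 2 and 3, using a reporter within the allele or genotyping sorted cells. At each stage, divide the background-subtracted receptor fluorescence of deleted cells by that of matched controls. Include germline knockouts for comparison. Use PLZF-Cre only if most cells lose the protein before the step that requires it; otherwise, put CD4-Cre through the same measurements.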